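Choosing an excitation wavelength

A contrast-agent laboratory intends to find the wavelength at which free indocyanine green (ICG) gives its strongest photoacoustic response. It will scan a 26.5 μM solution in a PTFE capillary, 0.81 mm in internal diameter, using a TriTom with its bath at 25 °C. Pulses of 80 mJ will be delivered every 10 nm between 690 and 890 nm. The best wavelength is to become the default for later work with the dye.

Picking the highest point of this scan gives a value for ICG under these particular conditions. The capillary spectrum is about 20 nm redder than the same solution's cuvette spectrum, and its two bands differ less in height. The signal also forms a ring around the bore. An operator who overlooks this may adopt an unsuitable default, or may notice the displaced peak and recalibrate a healthy laser.

Both mistakes are avoided by including inorganic standards.

1. Load identical capillaries with the dye, 99.2 mM copper sulfate, nickel sulfate and water. Each absorber should have a peak optical density of 1 per centimeter.
2. Record A(λ), the cuvette spectrum, from those same solutions.
3. Scan the capillaries together and look at them end-on. Expect the sulfates to fill their bores more evenly than ICG does. Even filling is never sufficient evidence of a trustworthy spectrum.
4. Outline each capillary and remove the background to find its mean signal, S(λ).
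5. Compute P(λ) = S(λ) × A_copper(λ) / S_copper(λ).
6. Overlay each P(λ) on its own A(λ). This step carries the decision. Copper's agreement is built into the arithmetic, whereas nickel's is independent evidence that the scanner is working.
7. If the dye shows both the ring and the displacement, flush its capillary with water and rescan to see whether any remains.

The standards distinguish an instrument fault from a change in one sample, but they cannot say whether the container or the dye itself is responsible. ICG sticking to PTFE probably produces the ring. Aggregates on the wall are one candidate for the altered spectrum, and the effect of intense light on the dye is another. Changing the capillary material, and then using fresh dye at reduced pulse energy, are reasonable though unproven next moves. The 20 nm figure should not be carried over as a correction for other concentrations or formulations.

When nickel passes and ICG fails, preserve the scanner settings, shelve the capillary curve and base the starting wavelength for free dye on its cuvette maximum, near 780 nm.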